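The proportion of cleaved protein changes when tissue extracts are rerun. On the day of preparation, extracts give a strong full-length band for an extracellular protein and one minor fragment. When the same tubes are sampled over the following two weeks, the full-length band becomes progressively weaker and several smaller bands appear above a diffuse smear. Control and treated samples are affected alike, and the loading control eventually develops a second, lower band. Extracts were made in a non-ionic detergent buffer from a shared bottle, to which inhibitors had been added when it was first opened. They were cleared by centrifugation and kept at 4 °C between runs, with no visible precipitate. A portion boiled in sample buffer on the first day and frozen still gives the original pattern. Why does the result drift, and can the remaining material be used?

The extracts are almost certainly being digested by their own proteases during storage. Non-ionic detergent leaves many tissue proteases active, and 4 °C only slows them. The inhibitors in the shared bottle have probably decayed, particularly PMSF, which lasts only hours at most in water. The smear and the clipped loading control indicate general proteolysis, while the stable boiled portion shows that the blot itself is working. Microbial growth could contribute over two weeks, but the remedy is the same.

The refrigerated extracts should not be used to measure cleavage or abundance. Fresh inhibitors cannot reverse the damage, and normalisation cannot correct it because proteins degrade at different rates. The boiled, frozen portion is usable and should be divided into single-use aliquots at the next thaw. Any samples without such a portion need to be extracted again from frozen or new tissue.

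For the next preparation, make fresh buffer and add a broad inhibitor cocktail and 1 mM PMSF immediately before use. Include 5 mM EDTA unless a downstream assay needs divalent metals, since metalloproteases attack many extracellular proteins and many cocktails do not cover them. Work on ice, centrifuge cold and set aside a little for the protein assay. Heat the rest promptly in sample buffer at 95 °C for five minutes and store aliquots at −80 °C. Material needed in native form should be snap-frozen and thawed only once.

The minor fragment seen on the first day also needs checking, because it may have formed during extraction in the old buffer. Divide a piece of frozen, powdered tissue between freshly inhibited buffer and hot 2% SDS buffer. A fragment that persists at a similar proportion in hot SDS was probably present in the tissue. If it shrinks or disappears, use hot SDS extraction for the study and treat the original ratios as unreliable.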